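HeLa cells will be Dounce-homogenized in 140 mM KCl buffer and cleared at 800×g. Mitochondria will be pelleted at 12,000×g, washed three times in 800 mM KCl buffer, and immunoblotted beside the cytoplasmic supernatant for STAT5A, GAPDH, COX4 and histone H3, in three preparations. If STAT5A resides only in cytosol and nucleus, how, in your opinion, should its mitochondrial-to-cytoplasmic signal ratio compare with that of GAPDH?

Let's imagine we wrongly conclude that STAT5A is mitochondrial, although COX4 is enriched and GAPDH and H3 are nearly absent from the pellet. We would need a route that brings STAT5A down without either contamination marker.

Trapped cytosol won't do it, because it carries both soluble proteins in the same proportion. If each wash leaves roughly 5% of the previous liquid, three washes leave about one part in 8,000. Selective sticking to membranes after homogenization would escape the GAPDH control, but 800 mM KCl disrupts most electrostatic binding. We would need salt-resistant adhesion or aggregation, and we have little reason to expect much of either from a normally soluble protein in a fresh, cold homogenate.

Next we consider nuclear fragments that escape the 800×g spin. Could the salt remove H3 and hide them? H3 largely stays on DNA at 800 mM, whereas most transcription factors are extracted at lower concentrations. The washes should therefore remove STAT5A more readily than its contamination marker, making H3 a conservative check.

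Finally, GAPDH could make the comparison misleading because it can associate with membranes and is abundant enough to saturate a blot. The salt should remove most bound GAPDH, and either effect would raise its apparent ratio, which works against a false STAT5A enrichment.

So if STAT5A resides only in cytosol and nucleus, we expect its mitochondrial-to-cytoplasmic ratio to be about as low as that of GAPDH, or lower, with both near zero. We should compare them within the linear detection range and not interpret differences between bands at background. A reproducibly higher STAT5A ratio with negligible H3 would argue against that localization, although it would show only association with the crude mitochondrial fraction, which also contains other organelles.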